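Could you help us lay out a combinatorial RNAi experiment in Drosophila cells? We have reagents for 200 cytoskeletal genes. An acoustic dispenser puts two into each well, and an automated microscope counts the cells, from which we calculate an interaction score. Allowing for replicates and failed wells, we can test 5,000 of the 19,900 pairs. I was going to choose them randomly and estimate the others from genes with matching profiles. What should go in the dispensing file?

Your profiles are built well by well, so two genes become comparable only where both were dispensed with the same partner. Random picking at 25% coverage leaves about 200 × 0.25², or 13, such partners, probably too few to match genes reliably. With half or more untested, I would use a common panel.

Choose 24 genes at random and combine each with all 199 others. That takes 24 × 176 + 24 × 23/2 = 4,500 pairs and nearly doubles the overlap. Spend the last 500 on random pairs outside the panel, used only for validation.

Rank neighbors by Euclidean distance, adjusted for the number of shared partners. Then fit a linear regression on 35 scores per pair: each gene with the other's five nearest available neighbors, plus 25 between their neighbors, skipping gaps. Correlate its predictions with the 500 reserved scores. Genes unlike any panel member may fare poorly.

This design has a mixed record across labs. If you can obtain a dense imaging map, first compare both layouts by repeatedly hiding three quarters of it.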